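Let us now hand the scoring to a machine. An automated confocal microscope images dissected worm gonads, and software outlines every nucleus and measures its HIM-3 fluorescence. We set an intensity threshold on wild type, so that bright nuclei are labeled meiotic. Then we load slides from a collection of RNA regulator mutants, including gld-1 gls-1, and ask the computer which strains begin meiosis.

The computer will get gld-1 gls-1 wrong, and no threshold will rescue it. Those cells begin meiosis with no detectable HIM-3. Take away RNA regulators, and you can lose the label while keeping the transition. So give the software different evidence. Have it locate the fall in nucleoplasmic REC-8, recognize crescent-shaped DNA, and require a zone of phospho-SUN-1 on nuclear envelopes. When those agree, call entry. We know this failure from only one allele combination, so for your other strains, stain for both meiotic markers and compare.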